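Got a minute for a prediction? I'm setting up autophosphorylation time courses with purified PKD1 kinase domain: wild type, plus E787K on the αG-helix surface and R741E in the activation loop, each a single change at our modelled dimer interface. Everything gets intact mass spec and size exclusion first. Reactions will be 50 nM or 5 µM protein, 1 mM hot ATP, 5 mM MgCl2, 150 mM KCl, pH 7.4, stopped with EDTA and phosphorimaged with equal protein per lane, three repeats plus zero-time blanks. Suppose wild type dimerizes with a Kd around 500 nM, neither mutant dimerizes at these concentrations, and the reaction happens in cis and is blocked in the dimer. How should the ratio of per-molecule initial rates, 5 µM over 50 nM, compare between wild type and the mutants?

Under your assumptions, the rate per molecule is the intrinsic cis rate multiplied by the fraction of subunits that are monomeric. With a Kd of 500 nM, wild type has about 43 nM free monomer at 50 nM total, or 85%. At 5 µM total it has 1 µM free monomer, or 20%. The mutants stay monomeric at both concentrations.

The main thing to weigh is that either substitution could change catalysis as well as dimerization. That is quite plausible, since R741E reverses a charge beside the Ser742 autophosphorylation site and the αG helix often helps position substrates. However, you are dividing each protein's rate by its own rate at another concentration, so the intrinsic rate cancels. A mutant that is ten times slower still gives the same ratio. The change would matter only if labelling became too weak to distinguish from the blanks or too fast to sample, so choose early time points to suit each protein. It would confound a comparison of absolute rates between proteins, but your prediction doesn't need one.

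ATP depletion could also depress the rate at high concentration, but one or two phosphates per molecule at 5 µM use at most 1% of the supply. Background hydrolysis would need tens of turnovers per kinase within the initial-rate window to begin to matter, which is unlikely and would show as curvature.

Expect a ratio, 5 µM over 50 nM, of about 0.23 for wild type and about 1 for both E787K and R741E. With equal protein per lane, wild type should label roughly four times more slowly at the high concentration, while each mutant's two time courses should overlap, whatever its absolute rate.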